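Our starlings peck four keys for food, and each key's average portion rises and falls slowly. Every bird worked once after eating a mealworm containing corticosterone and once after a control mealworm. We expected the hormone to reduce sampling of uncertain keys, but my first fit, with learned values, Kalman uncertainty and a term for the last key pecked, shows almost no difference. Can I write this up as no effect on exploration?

Writing that now could report two opposing changes as no change. Birds may favour keys from several pecks back out of habit, and your model reads this as shunning uncertainty. Should corticosterone erode the habit, they would seem more exploratory, offsetting any real loss of sampling.

Replace the last-key term with a running average of each key's use. Begin sessions with H = 0, and after each peck move H a fraction α toward 1 for that key and toward 0 for the rest. Keep your learned values μ, and make the next peck's probability proportional to exp[β(μ + φU + ρH)]. Pooling hierarchically across birds, let the hormone alter habit strength ρ and its update rate α (on a logit scale), along with β and exploration φ.

Also try defining U as the number of different keys pecked since that key's last turn, which can fit no worse than Kalman uncertainty. Compare all four variants on held-out data within each condition.

There is too little evidence to predict how your estimate will move. Trust the new φ shift only if simulated habit-only changes fail to produce one.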